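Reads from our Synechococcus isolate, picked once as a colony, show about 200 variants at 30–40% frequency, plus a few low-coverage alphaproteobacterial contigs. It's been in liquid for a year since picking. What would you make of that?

My best bet is that your culture contains two closely related Synechococcus lineages, plus a low-level heterotrophic companion. A single colony can easily start from two cells or a small clump, and one pick often carries bacteria along. Two hundred variants is far more than I'd expect from a year of ordinary mutation, and their similar frequencies suggest that they travel together in a lineage making up about a third of the population.

The next possibility is a mapping artefact, from repeats or from alphaproteobacterial reads landing on conserved genes. Check this first, since it only takes an afternoon. Remap against the Synechococcus assembly and contaminant contigs together, ideally adding a complete genome related to the contaminant, and keep reads with mapping quality of at least 30. Variants that vanish, or cluster in rRNA genes, repeats or regions of excess depth, can be filtered out. Those that remain at normal depth in single-copy genes, on both strands, are probably real.

A less likely explanation is a mutator that arose after picking. That would typically give mostly transitions, many of them nonsynonymous, and perhaps a damaged DNA repair gene, whereas long-diverged lineages tend to differ largely at synonymous sites. If you have early DNA or frozen stock, finding the same variants there would favour a mixed founder.

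If the variants hold up, reclone through two or three rounds of pour plating or dilution to extinction. Sanger sequence three or four variant sites in 10 to 12 clones, where two lineages should show up as two consistent allele combinations. Then resequence and cryopreserve one of each, keeping the parent culture until they're established.

The alphaproteobacterium only matters if you need an axenic culture. In that case, try recloning on a 0.2 µm filter laid over soft agarose containing live helper bacteria, spotting about one cell per 10 µL drop and drying completely. The helpers support growth through the filter, while contaminants can't swim to colonies as they can in pour plates. Not every strain grows this way, so check that colony counts roughly match the cells spotted, which also supports single-cell origin. Screen the new clones by DNA staining and purity broths. For the genome alone, just remove the contaminant's contigs.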